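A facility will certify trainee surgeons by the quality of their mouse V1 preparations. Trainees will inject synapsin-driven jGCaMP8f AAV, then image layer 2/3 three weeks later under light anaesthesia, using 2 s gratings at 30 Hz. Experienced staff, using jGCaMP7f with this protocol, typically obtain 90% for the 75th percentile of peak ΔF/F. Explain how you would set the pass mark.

The reference and the candidates differ in a component that directly generates the score. Whenever that happens, the reference predicts what its own kind would do. A microbiologist meets this when an oxidant dose that bacteria survive in liquid prevents all growth on agar, probably because separated cells cannot jointly use it up.

The staff score corresponds to the liquid dose. A pass mark near 90% would fail competent surgeons, and a modest discount would not rescue them. Raising it for jGCaMP8f's greater single-spike sensitivity would be worse still.

For gratings at 30 Hz, jGCaMP8f yields about 0.4 times the peak of jGCaMP7f. Frames 33 ms apart miss brief maxima, and faster decay and a more linear response probably reduce build-up. With analysis matched, good preparations should therefore centre near 35%.

That gives a centre but no limits. I would have experienced staff prepare healthy jGCaMP8f mice, image them with the same stimulus and frame rate, and set the pass mark from the lower end of their per-animal scores.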